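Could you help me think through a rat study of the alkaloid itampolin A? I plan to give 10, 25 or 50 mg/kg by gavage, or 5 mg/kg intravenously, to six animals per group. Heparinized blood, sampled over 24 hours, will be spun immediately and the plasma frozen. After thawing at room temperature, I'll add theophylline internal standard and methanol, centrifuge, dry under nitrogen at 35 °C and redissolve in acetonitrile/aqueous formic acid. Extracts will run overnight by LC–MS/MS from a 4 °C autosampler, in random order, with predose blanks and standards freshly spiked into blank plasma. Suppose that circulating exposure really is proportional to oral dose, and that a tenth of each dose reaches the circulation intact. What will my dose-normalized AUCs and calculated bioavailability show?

If this study gave a wrong answer despite clean blanks and good calibration, the first place to look would be the history that study samples have and fresh standards lack: freezing, storage and thawing in rat plasma. Rat plasma has active hydrolases, and heparin does not inhibit them. However, itampolin A is a bromotyrosine-derived alkaloid whose amide-type linkages should be much less vulnerable than a simple ester. Moreover, losing a constant fraction from every sample would cancel in both the dose comparison and the bioavailability ratio. Even halving every concentration would leave those ratios intact. Distortion requires loss that differs with concentration or handling, and there is little reason to expect much after prompt separation and freezing. Random run order likewise turns any modest overnight drift into scatter.

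A second possibility is that something present only in dosed animals alters the signal. An intravenous solubilizer could suppress ionization in early samples, and theophylline, being much more polar, would probably elute elsewhere and fail to correct it. Yet raising apparent bioavailability from 10% to 15% would require losing a third of the entire intravenous AUC. That would take substantial, sustained coelution, and nothing given points to it.

Neither risk is likely to overturn the result. Dose-normalized oral AUCs should be approximately equal at 10, 25 and 50 mg/kg, each about one tenth of the dose-normalized intravenous AUC. The raw oral AUCs should stand in the ratio 1:2.5:5 and be about 0.2, 0.5 and 1.0 times the AUC after 5 mg/kg intravenously. With sampling that captures the early intravenous decline and the terminal phase, calculated bioavailability should be about 10% at all three doses.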